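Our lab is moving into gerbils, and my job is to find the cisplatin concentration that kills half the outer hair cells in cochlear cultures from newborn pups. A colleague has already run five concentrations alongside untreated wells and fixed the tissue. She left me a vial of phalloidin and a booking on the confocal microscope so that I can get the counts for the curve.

Phalloidin alone could put my estimate too high, because cisplatin can decapitate cells and leave bundles that pass for survivors. I should co-stain for myosin VIIa, step down through the optical sections, and count a bundle only if its own cell body is attached. Each point on the curve will be the mean of those counts as a percentage of the untreated mean, scored alike at matched positions. The error is probably several percent in neonatal mice, but I have no gerbil figure, so I will tally bodiless bundles at every concentration.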